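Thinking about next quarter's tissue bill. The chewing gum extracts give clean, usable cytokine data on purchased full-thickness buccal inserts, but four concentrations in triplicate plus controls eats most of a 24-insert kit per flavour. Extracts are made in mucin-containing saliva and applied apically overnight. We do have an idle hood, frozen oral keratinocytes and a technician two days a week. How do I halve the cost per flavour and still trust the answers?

Keep the purchased inserts, drop to two concentrations and share controls across flavours. Three flavours at two concentrations in triplicate take 18 inserts, leaving three for saliva alone and three for a positive control. That is eight inserts per flavour, comfortably half your current use or better.

Check the design for free by reanalysing your existing data using only the realistic use concentration and the highest non-toxic one. If you reach the same conclusions, go ahead. Keep the triplicates, use one mucin lot and one saliva percentage so the shared blank matches every dose, and check viability on the same inserts after collecting the medium. Decide beforehand what earns a full curve, and budget for it, since repeating more than about one flavour in six will eat into your target.

I wouldn't make inserts in house, because full-thickness cultures need fibroblasts, weeks of validation and feeding more often than your technician is in. Monolayer prescreening is only worth developing for dozens of flavours. Saliva that barely moves IL-8 in inserts can raise it sharply in submerged keratinocytes with normal viability, even without mucin, so they may rank products differently. If you try it, first titrate blank saliva from 1 to 20% against medium for each cytokine. Use those two days a week to batch extracts and run ELISAs, and ask the supplier for a standing order price.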